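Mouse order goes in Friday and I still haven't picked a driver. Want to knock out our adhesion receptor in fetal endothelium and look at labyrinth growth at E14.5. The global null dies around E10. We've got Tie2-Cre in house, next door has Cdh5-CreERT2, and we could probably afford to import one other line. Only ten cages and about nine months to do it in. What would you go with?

I'd use next door's Cdh5-CreERT2. Tie2-Cre acts from about E7.5, so if the null dies of an endothelial defect, you could spend six months reproducing that death. It also deletes in most blood cells, which complicates an adhesion receptor phenotype.

- Breed Cre-positive flox/flox males and mate them to flox/flox females, keeping the dam's endothelium intact. The two generations take five to six months, leaving three for collections.
- Allow roughly three cages for making studs, three for floxed stock and four for timed matings.
- Start with 1 to 2 mg of 4-OHT on E10.5 and E11.5, plus half as much progesterone. This bypasses early vessel formation but catches labyrinth expansion.
- Pilot the dosing with a reporter while you breed, and later confirm loss of the receptor itself, since reporters overstate deletion.
- Stain that pilot for MCT1 and MCT4. Besides many blood progenitors, an E10.5 pulse can hit sinusoidal giant cells and MCT1-positive syncytiotrophoblast, while sparing the MCT4 layer. If labelled trophoblast normally expresses your receptor, check deletion there before attributing poor growth to endothelium.
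- Include treated Cre-positive controls without floxed alleles, because activated CreERT2 can impair angiogenesis.

Tie2-Cre is better if the null clearly dies of something nonendothelial, such as failed chorioallantoic fusion, since deletion is more complete and needs no drug. Pass it through the father and check for germline deletion.

I wouldn't import, as quarantine could take months. Before Friday, ask next door which Cdh5 line they have and whether they can spare a male already carrying a reporter.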